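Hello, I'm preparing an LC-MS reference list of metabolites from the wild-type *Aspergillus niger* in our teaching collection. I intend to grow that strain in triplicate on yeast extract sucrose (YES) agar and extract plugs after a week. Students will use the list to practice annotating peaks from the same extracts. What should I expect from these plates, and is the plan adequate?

Expect a broad range of compounds, because YES is a productive medium and a sound choice for cataloging a wild type. The exact list will depend on your strain and growth conditions.

YES becomes a concern when someone compares a regulator mutant with its parent and reads a surviving peak as evidence of independence. In laboratory *A. niger* lacking LaeA, it can hide losses that appear on Czapek yeast autolysate agar. You have one wild-type strain and are listing what it makes, so there is no mutant loss to conceal.

Grow your plates for seven days at 25 °C in darkness. Take three plugs of about 0.6 cm² from each, extract with ethyl acetate, dichloromethane and methanol, then dry and redissolve in methanol. Process uninoculated agar alongside them so that students can recognize peaks from the medium. Keep the features that recur across your replicates and are absent from that blank, and label the list with the strain and growth conditions.

Your plan is adequate, so go ahead with YES alone.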